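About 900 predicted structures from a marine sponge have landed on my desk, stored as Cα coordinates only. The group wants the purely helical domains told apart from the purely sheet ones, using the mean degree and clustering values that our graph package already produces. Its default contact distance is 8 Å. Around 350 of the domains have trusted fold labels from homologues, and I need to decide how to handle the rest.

I shouldn't accept that default. With an 8 Å reach, a residue's neighbours touch each other in either fold, and I could end up blaming perfectly usable statistics. The contrast should emerge around 5.5 Å, where helical turns still make triangles but sheets seldom do. Half an ångström lower, I'd have hardly more than a chain.

So my first job is a distance series on the labelled domains, covering 5.0 to 8.5 Å and densest between 5 and 6. Backbone links stay in. For each graph I need twice the link count divided by the residue count, plus the average fraction of each residue's neighbour pairs that are themselves linked. Those go into one logistic regression per distance. Training families will settle the distance, and untouched families will tell me the accuracy for each class. I'll also record how quickly performance drops on either side.

Two cautions remain. This behaviour is known from well-resolved crystal structures, so my test must show that it carries over to predictions. Also, mixed domains can resemble either class, so I must screen them out separately.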